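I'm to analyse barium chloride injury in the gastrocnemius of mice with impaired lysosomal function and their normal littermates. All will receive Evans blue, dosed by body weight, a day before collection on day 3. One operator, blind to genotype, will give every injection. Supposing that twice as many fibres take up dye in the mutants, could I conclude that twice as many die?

Most people would ask whether one group gets rougher injections, but a single blinded operator makes that unlikely.

What bothers me is that one signal defines the category, in a mutant where nobody has shown it to be exclusive. A new condition can bring a second population under a familiar label, and the first then gets credit for both. In stem-cell cultures, the markers used to collect heart-lining cells also collect blood-vessel cells, whose genes end up in the heart-lining profile.

Here the dye reports that albumin crossed a membrane, which could happen in a living fibre as well as a dead one. If the mutation makes survivable leaks commoner, my doubling would overstate the extra death, or even invent it.

I have a particular reason to check. After cardiotoxin, autophagy-attenuated muscle can show IgG uptake and internal dystrophin over most of a section, in fibres that apparently survive. I don't know whether that carries over to this mutant, injury and tracer.

So I'll image whole sections and record dye-positive fibres as leaky when they have normal size and shape, peripheral nuclei and no infiltrate around them. I'll request day 6 animals too, and see whether the corresponding region holds full-sized fibres or small, centrally nucleated replacements with embryonic myosin. Until then, I can claim only increased permeability.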